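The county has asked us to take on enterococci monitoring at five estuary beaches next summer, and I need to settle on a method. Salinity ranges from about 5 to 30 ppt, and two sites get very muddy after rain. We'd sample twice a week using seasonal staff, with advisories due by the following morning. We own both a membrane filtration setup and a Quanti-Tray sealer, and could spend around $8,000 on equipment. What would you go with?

I'd go with Enterolert in Quanti-Tray/2000. It's EPA approved for marine recreational water, you already own the sealer, and seasonal staff can learn it quickly. It also avoids the clogged filters you'd get at the muddy sites just when results matter most.

Use 10 mL of sample in 90 mL of sterile deionized water at all five beaches. Saline water needs that tenfold dilution to limit interference from marine bacteria, and one procedure prevents mistakes. Incubate at 41 ± 0.5 °C for 24 hours, count the blue fluorescent wells under 365 nm UV by 28 hours, and multiply the MPN by ten. That covers 10 to about 24,000 per 100 mL, comfortably bracketing EPA's beach action values of 60 or 70. Confirm which threshold your state uses.

Timing is the main constraint, since trays started at 11 am can't be finalized until 11 am the next day. Sample early, carry bottles on ice, start incubation within eight hours, and agree on a late morning advisory deadline now.

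I'd spend the money on a good incubator, a backup, temperature loggers, a UV viewing cabinet and a sealer service. Budget consumables separately, allowing about 250 tests for a 16-week season with controls and resamples. Run a blank each sampling day, duplicate one sample in ten, and check each reagent lot with positive and negative cultures.

Membrane filtration on mEI (Method 1600) is better if the county needs continuity with earlier plate counts or a site gives persistent false positives, but it also takes 24 hours. Only qPCR offers same-day advisories, and it would exceed your budget and need more experienced staff.

Before the season, run about 20 split samples by both culture methods, including some after rain, to reveal any site bias. If mud obscures the fluorescence, set up a 1:100 tray alongside the usual one, bearing in mind that its detection limit of 100 can confirm an exceedance but can't clear a beach.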